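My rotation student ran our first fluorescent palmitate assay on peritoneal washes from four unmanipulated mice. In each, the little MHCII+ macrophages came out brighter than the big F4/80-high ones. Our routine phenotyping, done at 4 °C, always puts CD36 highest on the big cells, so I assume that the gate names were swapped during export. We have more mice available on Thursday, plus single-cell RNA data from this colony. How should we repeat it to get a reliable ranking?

Your student's labels are probably correct. Naive MHCII+CD206+ macrophages do take up more BODIPY C16 than residents despite being smaller and showing less CD36 in the cold. Your two assays also examine cells in different states: 20 minutes at 37 °C is enough for surface CD36 to rise on MHCII-high cells. A 4 °C stain can thus be perfectly repeatable and still predict the wrong winner.

1. Before Thursday, check Cd36 and Pparg in your RNA data. Both should be higher in the MHCII+ cluster.

2. Add CD206 to the panel so that you can gate the small subset properly, and keep each animal's wash separate.

3. Reserve cells for fixation and permeabilization, followed by two hours of staining at 4 °C with Fc block. Look for higher CPT1A and SDHA in the small cells and higher ACC1 and G6PD in the big ones. If this matches the RNA, stop using your routine CD36 values to forecast uptake.

4. Repeat the assay with one million cells per 200 µl RPMI, supplemented with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Allow 20 minutes at 37 °C, give two cold washes in BSA-containing buffer, stain for viability and subset markers, and go straight to the cytometer. Calculate the gap mouse by mouse.

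5. Investigate the disagreement by staining CD36 on a tube left cold and a tube warmed for those same 20 minutes. Within each subset, compute (warm − background) / (cold − background). Anything convincingly above one suggests that routine phenotyping undercounts available receptor. A total macrophage gate could bury this effect.

6. See whether the small cells have stronger TMRM but similar MitoTracker fluorescence, as expected with more active catabolism.

This will settle the ranking for naive peritoneum only. Internalized CD36 remains a hypothesis, receptor dependence needs a blocking or knockout experiment, and oxidation needs its own assay.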